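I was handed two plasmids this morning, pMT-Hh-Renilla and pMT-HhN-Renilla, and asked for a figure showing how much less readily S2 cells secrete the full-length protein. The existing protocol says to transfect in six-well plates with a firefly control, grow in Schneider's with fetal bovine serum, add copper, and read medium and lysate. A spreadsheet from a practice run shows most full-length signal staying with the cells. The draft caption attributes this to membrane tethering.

Before I accept that caption, what is glowing in the lysate? Renilla will report uncleaved precursor as well as mature Hh. Cleavage uses cholesterol as a reactant, and these cells get all their sterol from the medium. With an overexpressed construct, our serum may fall short. I could be calling protein tethered when it never acquired an anchor and is still in the endoplasmic reticulum.

So my main change is to feed extra cholesterol, ahead of induction and throughout it, to both constructs.

After transfection I'll split each into complete medium with 0, 2, 4 or 8 µL per mL of a 250× water-dispersible concentrate, giving 0, 0.5×, 1× and 2×. I'll try to get the carrier separately, in case it releases protein on its own. The cells will have five days at their assigned dose, renewed whenever I change medium, then 36 hours in fresh medium with that dose and 100 µM copper sulfate.

At harvest I need firefly activity for cell health, R as medium Renilla divided by lysate Renilla, and a lysate blot against the signalling domain. The processed fraction f is the roughly 56 kDa band divided by the sum of that band and the roughly 80 kDa precursor. For the figure I'll take the smallest well-tolerated dose on the plateau of f.

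If my suspicion is right, full-length f and R will climb together and HhN secretion won't increase. If f is already near one, our serum was adequate.

I'll list dose and f beside R, and estimate leftover bias with R/f. Half precursor would mean I had understated release about twofold, assuming equal brightness and no precursor release.

The caption needs rewriting either way. HhN builds up in the ER and Golgi and is more sensitive to loss of COPII, so even the corrected difference cannot be called anchor strength.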